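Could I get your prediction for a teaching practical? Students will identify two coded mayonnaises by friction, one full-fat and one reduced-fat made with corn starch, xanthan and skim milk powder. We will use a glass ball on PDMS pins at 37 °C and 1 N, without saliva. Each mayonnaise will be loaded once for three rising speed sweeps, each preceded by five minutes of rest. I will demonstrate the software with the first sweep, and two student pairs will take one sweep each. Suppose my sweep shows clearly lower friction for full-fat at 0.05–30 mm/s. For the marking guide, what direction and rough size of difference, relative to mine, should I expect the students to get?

At these low speeds, friction depends largely on the thin film between glass and PDMS. Full-fat mayonnaise has crowded oil droplets that can readily supply an oily film. In the reduced-fat product, starch, xanthan and milk protein can initially keep the scarcer oil from the surfaces. That would explain your demonstration, and it is tempting to expect the students to repeat it.

They will only be repeating it, though, if five minutes of rest restores the starting material. Your sweep will have rubbed it through a loaded contact, which can break swollen starch granules, merge droplets and spread oil. Xanthan can recover its thickness at rest, but merged droplets do not divide again, and oil has little reason to leave water-repelling PDMS. The students therefore inherit surfaces that are already coated.

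This should matter more for the reduced-fat sample. A lubricating film needs very little oil, so even that product has enough once it is released, whereas full-fat has less room to improve. Against this, protein and starch could persist at the contact and preserve some difference. I find narrowing more plausible than full preservation, although the ingredients alone cannot fix its size.

Other influences offer little reason to expect your gap to return. Without saliva, there is no added amylase to digest the starch. Drying should mainly affect exposed edges, and further time at 37 °C should, if anything, help oil escape. Serious pin wear is unlikely over three lubricated sweeps.

Expect a much smaller difference than yours, with full-fat slightly lower or indistinguishable: roughly a third of your gap or less, and smallest for the second pair. I am moderately confident of the narrowing, but the fraction is a judgement. Give full credit for overlapping or slightly crossed curves and a reasoned conclusion that the samples cannot be identified.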